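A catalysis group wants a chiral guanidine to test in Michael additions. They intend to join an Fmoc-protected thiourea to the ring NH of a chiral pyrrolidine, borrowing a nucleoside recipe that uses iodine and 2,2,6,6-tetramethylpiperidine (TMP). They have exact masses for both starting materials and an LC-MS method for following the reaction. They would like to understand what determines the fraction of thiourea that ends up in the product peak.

Iodine and base turn the thiourea into a carbodiimide, C. The pyrrolidine, A, captures it at rate k₁[A][C]. TMP, also a secondary amine, captures it at rate k₂[TMP][C]. Ignoring other losses, the product's instantaneous share is therefore:

k₁[A] / (k₁[A] + k₂[TMP])

Against a secondary amine, TMP's bulk does not make the second term negligible, and using less only shrinks it. Eliminate that term by substituting N-ethylmorpholine, which is tertiary and forms no stable adduct. A large excess improves yield while sparing Fmoc. Pilot 10–20 equivalents, since this pyrrolidine is untested.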